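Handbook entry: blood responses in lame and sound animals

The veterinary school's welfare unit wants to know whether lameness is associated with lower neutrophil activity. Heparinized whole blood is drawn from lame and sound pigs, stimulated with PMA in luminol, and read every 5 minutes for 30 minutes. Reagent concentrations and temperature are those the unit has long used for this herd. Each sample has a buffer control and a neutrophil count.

1. Match the duration to the species. Horse blood given about 0.9 µM PMA at 37.5 °C peaks near 50–60 minutes and needs at least 90 minutes, because short runs end during the rise. These are pigs, which peak at about 10–15 minutes, and the conditions are unchanged.
2. Keep the usual 30 minutes, which covers the peak and the downturn.
3. Divide readings by neutrophil count, since cell number affects brightness, and compare the groups' curves with a mixed model that accounts for repeated readings.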